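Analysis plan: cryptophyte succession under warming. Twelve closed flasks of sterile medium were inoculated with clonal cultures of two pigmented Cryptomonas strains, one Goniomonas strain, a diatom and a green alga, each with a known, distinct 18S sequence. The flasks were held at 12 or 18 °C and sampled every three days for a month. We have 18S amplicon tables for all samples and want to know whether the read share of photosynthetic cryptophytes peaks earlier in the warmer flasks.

In natural water, removing CRY1 and Goniomonas may fail to isolate phototrophs, because cells lacking chloroplasts apparently occur among reads assigned to photosynthetic genera. A field curve should therefore come from cells scored for plastids. These flasks contain only known clones, and the sole aplastidic cryptophyte has its own recognizable sequence. Filtering by taxonomy is appropriate.

1. We will match sequence variants to the five reference strains and inspect unmatched reads during routine quality control.
2. For each sample, we will sum the reads of both Cryptomonas strains and divide by total eukaryotic reads. Goniomonas will contribute only to the denominator.
3. We will plot this share over time for each flask and record the day of its maximum.
4. We will compare peak days between temperatures with a permutation test, treating flasks as replicates and noting the three-day resolution.

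Results will be reported as relative read abundance, since gene copy number and the growth of other strains also affect the share. No plastid scoring is needed to answer this question.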